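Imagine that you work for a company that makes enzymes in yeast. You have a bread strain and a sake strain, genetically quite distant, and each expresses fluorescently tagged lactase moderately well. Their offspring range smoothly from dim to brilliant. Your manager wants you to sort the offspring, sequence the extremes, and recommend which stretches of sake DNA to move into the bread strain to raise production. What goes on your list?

Well, you can only list what your map shows. Picture a sake allele worth plus ten beside another worth minus ten. If they recombine five percent of the time, each looks worth just one unit. You would pass over an excellent allele, and sorting harder would mostly enrich other blocks.

After three meioses, that one becomes nearly two, and your intervals narrow. So spend your spare weeks there. Sporulate the hybrid, then do two rounds of random bulk mating and sporulation, with large populations and no selection.

Only then collect over a million haploids of one mating type, and sort about 100,000 from each five percent tail, correcting for size. Re-sort if time remains. Sequence, calculate a G statistic signed by the allele-frequency difference, and smooth over about forty kilobases. Set your threshold using controls from before and after a fluorescence-blind sort. Your list is the regions where sake DNA raises expression, trimmed to exclude neighbors that lower it.

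Now, other labs have had mixed results with this, so replicate the map and test each swap before promising anything.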